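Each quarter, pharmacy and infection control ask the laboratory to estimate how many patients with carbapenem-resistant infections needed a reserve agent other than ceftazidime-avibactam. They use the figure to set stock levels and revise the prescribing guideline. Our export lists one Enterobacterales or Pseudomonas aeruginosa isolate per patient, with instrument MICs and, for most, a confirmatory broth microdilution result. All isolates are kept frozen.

Screen every carbapenem-resistant isolate for metallo-β-lactamases (MBLs) before preparing the estimate.

1. Run NDM, VIM and IMP PCR regardless of species or MIC. Some active producers read ceftazidime-avibactam susceptible by both methods, apparently because ordinary media supply too little zinc. Counting only resistant isolates could therefore understate demand.
2. Count patients whose isolate is resistant, MBL-positive or both. List susceptible carriers separately, since their response to treatment is uncertain, and warn their clinicians that the MIC is unreliable.
3. Divide susceptible carriers by all carriers for each species. This fraction differs too much between collections to borrow.
4. Check susceptible carriers for activity before citing zinc, because the gene may be broken. Hold 10 µg meropenem disks for four hours in isolate suspensions with and without 5 mM EDTA, then overnight on susceptible E. coli. Inactivation without EDTA, plus a zone gain of at least 5 mm with it, indicates an MBL. Sequence the negatives, remembering that serine carbapenemases can mask the gain.
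5. Use only standard-medium MICs, because zinc supplementation is unvalidated.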